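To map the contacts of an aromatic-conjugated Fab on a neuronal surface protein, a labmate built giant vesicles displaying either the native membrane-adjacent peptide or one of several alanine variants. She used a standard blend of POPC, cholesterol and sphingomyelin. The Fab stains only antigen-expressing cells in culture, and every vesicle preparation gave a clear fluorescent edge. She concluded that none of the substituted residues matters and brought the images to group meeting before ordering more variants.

The order should wait until she has tried vesicles with no peptide at all. Those may glow too. A Fab carrying aromatic groups can attach straight to an exposed bilayer, helped by cholesterol, and this would mask a mutation that abolished recognition. Its selectivity in culture probably owes something to the hydrated sugars covering cells.

If the blanks do glow, she should rebuild them with a range of DSPE-PEG2000 contents up to 5 mol%, including zero, leaving the other lipid ratios alone. Using her normal incubation, she should calculate edge-to-background intensity at the equator of twenty or more vesicles for each content. The right amount is just enough to bring the conjugate level with unmodified Fab. Three mol% is a sensible first guess, but it comes from work on only one antibody fragment.

She can then repeat the scan in that formulation, with one peptide per 250 lipids and blanks alongside. Once native peptide gives signal and blanks do not, differences among variants become interpretable. Any apparent contact should be checked on cells expressing that mutant.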